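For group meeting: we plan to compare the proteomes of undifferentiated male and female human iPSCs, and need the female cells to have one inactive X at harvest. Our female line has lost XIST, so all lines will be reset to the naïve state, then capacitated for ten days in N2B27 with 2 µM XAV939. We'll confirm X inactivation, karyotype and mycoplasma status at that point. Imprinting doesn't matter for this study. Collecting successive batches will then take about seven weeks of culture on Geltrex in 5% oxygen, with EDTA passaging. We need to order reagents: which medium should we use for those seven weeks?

Seven weeks means about ten to twelve passages and perhaps forty to fifty doublings, all after our check on X inactivation. That is long enough for the population to change. A subpopulation starting at 2% and gaining just 10% per doubling would make up half or more of the culture by the end. Since our female line has already lost XIST once, we need a medium that helps the restored state last until harvest.

Our other conditions give us little reason to worry. Low oxygen is, if anything, gentler on the cells, and EDTA passaging avoids the harsh single-cell bottlenecks that favour abnormal clones. Ten days of capacitation should also leave the cells ready for ordinary primed media on Geltrex, so both mTeSR and E8 ought to keep them undifferentiated.

Their ingredients do separate them, though. The mTeSR1 recipe contains about 1 mM lithium chloride, close to the concentration that half inhibits GSK3, so it is a pharmacologically meaningful dose. GSK3 inhibition is a plausible driver of XIST loss, and we would be applying it for five times as long as we had spent suppressing Wnt with XAV939. We shouldn't assume mTeSR Plus differs in this respect. Erosion could raise affected X-linked proteins by up to twofold, as much as or more than most sex differences we hope to detect, and later batches would suffer most. E8 contains no added lithium.

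We could instead stay in N2B27 with XAV939 and add activin and FGF2, but that means more components to keep consistent for an uncertain extra benefit. E8 also spares the mass spectrometer a background of bovine albumin.

Let's order E8 and use it for every line, male and female, throughout. We can be reasonably sure it is the safer option, although erosion remains possible without lithium. For that reason we'll fix a sister well at each female harvest for RNA FISH, looking for one XIST cloud and a single transcription site of a normally silenced X-linked gene.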